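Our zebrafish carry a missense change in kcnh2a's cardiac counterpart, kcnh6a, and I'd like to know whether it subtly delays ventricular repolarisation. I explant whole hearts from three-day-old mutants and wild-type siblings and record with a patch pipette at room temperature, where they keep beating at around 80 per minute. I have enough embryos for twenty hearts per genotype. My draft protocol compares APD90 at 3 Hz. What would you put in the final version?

The biggest improvement is to analyse each heart's own rhythm as thoroughly as its driven rhythm. A mutation that hastens ERG closure can let voltage rise late between beats, probably altering which channels are ready for the next action potential. Driving the heart early removes the time needed for that rise, so the genotypes can look alike.

Write down two primary outcomes now, spontaneous APD90 and paced APD90, and adjust for testing both.

Once a recording is stable, leave the holding current off and collect 60–120 seconds. Then find threshold with 3 ms pulses, set the strength 20–30% above it, and allow roughly a minute of pacing for APD to level off.

Ordinarily I would choose 1 Hz and work downwards, but your hearts would outrun that. Use the slowest frequency that takes over in both genotypes. Save 2, 3 and 4 Hz for the end and publish how many hearts follow each. Hearts with long action potentials drop out first, so a 3 Hz comparison could exclude your most affected mutants.

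For every condition, average a run of at least ten stable beats. Extract APD20, APD50, APD90, amplitude, cycle length and maximum dV/dt. Note the lowest diastolic voltage and, separately, the voltage from which the beat launches.

Should mutants show longer APDs only when unpaced, ask whether they also beat more slowly. If they do, compare hearts with similar intervals, and trust no correction formula until it fits your paced data. If they don't, rate is a poor explanation. Then look for a more positive launch voltage that pacing removes, a sluggish upstroke and an extended APD20, and seek confirmation in channel deactivation kinetics.

Support for this mechanism is narrow and comes from cultured human cells. Your ventricles are driven by the atrium, so it may not apply if their diastolic traces are flat.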